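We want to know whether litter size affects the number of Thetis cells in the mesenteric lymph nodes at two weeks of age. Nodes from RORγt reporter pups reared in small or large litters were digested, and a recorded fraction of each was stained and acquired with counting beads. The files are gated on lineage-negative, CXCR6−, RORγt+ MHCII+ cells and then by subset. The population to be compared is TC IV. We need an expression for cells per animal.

The target is TC IV, which expresses enough RORγt for reporter gating. Recorded events equal the true cell number × fraction stained × fraction acquired × fraction passing the gate.

For TC I, weak RORγt expression brings that last factor down to a little over half, so its total requires a lineage-negative, MHCII-high, NCAM1+ gate that ignores the reporter. For TC IV, the factor can be taken as about one, and the existing gate stands.

Bead recovery supplies the fraction acquired. Rearranging gives:

TC IV = events × (beads added ÷ beads acquired) ÷ fraction stained.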